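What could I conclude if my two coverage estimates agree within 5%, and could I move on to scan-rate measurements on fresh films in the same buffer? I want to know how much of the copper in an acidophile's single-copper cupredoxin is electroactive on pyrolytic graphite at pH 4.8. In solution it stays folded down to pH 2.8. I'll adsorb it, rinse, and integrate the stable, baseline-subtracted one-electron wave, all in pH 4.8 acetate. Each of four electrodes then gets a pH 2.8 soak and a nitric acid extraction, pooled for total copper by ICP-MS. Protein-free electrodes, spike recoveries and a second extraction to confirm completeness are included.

The integrated wave counts copper that exchanges electrons with the graphite, while ICP-MS counts all copper retained on the same electrode. Electrode area and roughness therefore cancel in the ratio.

Agreement could be misleading if the extraction missed a silent population. A protein that remains folded at pH 2.8 might well keep its copper and stay adsorbed through the mild soak, but nitric acid follows, the extracts are pooled, and a second extraction tests completeness. Spike recoveries address analytical losses and signal suppression. An inflated charge could also conceal inactive copper, but protein-free electrodes reveal graphite surface waves that might be mistaken for protein signal.

Another route to agreement is copper escaping from damaged protein and reacting at the surface. Solution stability does not guarantee stability on graphite, but pH 4.8 is well within this protein's tolerated range, and loose copper in acetate would tend to rinse away, drift or give deposition and stripping features. A stable one-electron wave makes that explanation unlikely. Protein that had lost its copper altogether would be invisible to both methods, so the result cannot describe the active fraction of all adsorbed protein. The question concerns copper, however, and is unaffected.

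Had the estimates disagreed, excess copper might have reflected contamination from graphite or reagents, which matters at such small amounts. The protein-free electrodes measure that background. Excess charge would point towards baseline error or incomplete recovery, already addressed above. Accidental cancellation of these errors across four electrodes with satisfactory controls is improbable. The acid treatments come after voltammetry, so they cannot have altered the wave being integrated, and fresh films will never encounter them.

Agreement within 5% would support the conclusion that essentially all copper retained in the rinsed film is electroactive at pH 4.8 at the scan rate used, within the uncertainty of the two measurements. Proceed to scan-rate measurements on fresh films in the same buffer.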